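A modeller comparing recorded and simulated navigation neurons would assume that one rule for sampling time points treats both fairly. Yet choosing the busiest moments makes the recording's activity pattern clearer, while random sampling favours a simulation without rhythms. Busy moments probably mark reliable peaks in one and noise in the other.

Likewise, an antibody pre-incubated on ice can block the human cell-death protein BAK yet seem useless against mouse BAK, which it binds more slowly and blocks after warmer incubation. In both cases, identical treatment handicaps one candidate.

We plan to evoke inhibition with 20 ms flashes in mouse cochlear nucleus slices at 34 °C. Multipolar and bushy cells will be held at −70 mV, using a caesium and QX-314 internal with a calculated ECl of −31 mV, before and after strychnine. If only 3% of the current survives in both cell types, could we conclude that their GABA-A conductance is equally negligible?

Here two receptors are judged at a single setting, and whichever that setting suits less will be underrated. Holding voltage corresponds to the sampling rule or the ice, and the receptors to the competing candidates. A receptor passes little current near its reversal potential, however many channels open. At −70 mV, the GABA/glycine ratio could read three- to fourfold too low in multipolar cells but only slightly low in bushy cells, so neither "equally" nor "negligible" would follow.

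Although both receptors pass chloride, the GABA current can reverse 10–15 mV below the glycine current, and some 30 mV below calculated ECl. The cause is unknown and laboratories' results are mixed, so check in every cell:

1. Step from −105 to +15 mV in randomized 10 mV increments, flashing 600 ms into each 800 ms step.
2. Repeat in strychnine, then add gabazine to confirm complete block.
3. Subtract baseline current, and correct voltages for junction potential and series resistance.
4. Obtain the glycine curve as control minus strychnine, and find each component's zero crossing.
5. Take both slopes at −60 mV and report g_GABA/(g_GABA + g_gly).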